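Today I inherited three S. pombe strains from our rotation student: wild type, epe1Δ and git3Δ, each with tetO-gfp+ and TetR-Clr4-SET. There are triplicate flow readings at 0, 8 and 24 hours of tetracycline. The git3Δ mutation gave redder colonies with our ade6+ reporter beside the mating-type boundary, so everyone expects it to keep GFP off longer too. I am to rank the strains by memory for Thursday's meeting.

Normally I would divide the 24-hour off fraction by the starting one, but that assumes equally silenced starting cells. The red colonies cannot guarantee this. Despite lowering Epe1 and increasing boundary spreading, git3Δ appears, on limited evidence, to weaken tetO-gfp+ silencing before tetracycline. So I will first overlay the zero-hour histograms, with the gate at the 99th percentile of GFP-free cells. Strains matching wild type get a retention ratio. If git3Δ is shifted brighter, it stays unranked, labeled "initial silencing defect, inheritance unresolved," because no division makes its starting chromatin equivalent.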